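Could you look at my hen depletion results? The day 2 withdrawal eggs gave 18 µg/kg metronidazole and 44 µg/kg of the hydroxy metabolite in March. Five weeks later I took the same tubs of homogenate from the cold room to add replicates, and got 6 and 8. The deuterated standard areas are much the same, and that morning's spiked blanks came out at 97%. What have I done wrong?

Probably nothing in the analysis. The residues most likely degraded during five weeks in the cold room. Refrigeration doesn't preserve them in egg: a month at 4 °C can remove more than half, with the metabolite tending to go faster, whereas both keep for that long at -20 °C. Bacteria growing in homogenised egg may contribute by reducing the nitro group, and light adds to the loss if the tubs were clear. Your deuterated standard and spiked blanks went in on the day, so they show that the extraction worked but say nothing about storage.

The other possibilities are a calibration difference between runs and separation in the tubs. A wrong stock would still give 97% if it supplied both calibrants and spikes, so compare the calibration slopes from the two dates and check against a fresh stock. For separation, remix a whole tub and take duplicate portions. Both are less likely, since you've lost about 67% of the parent and 82% of the metabolite, and a shared dilution error would affect them equally.

The quickest decisive test is to analyse any day 2 material frozen since March alongside the cold room tub. If it comes back near 18 and 44, you have your answer. Failing that, spike some blank homogenate, freeze half and keep half in the cold room, then compare them weekly, though spiked egg may behave differently from your tubs.

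Keep the March results, provided their QC passed and the eggs were analysed promptly, and don't average in the new ones or correct them with a loss factor, as the rate can vary between samples. Freeze what's left now, and check how long every other time point waited before extraction, because unequal storage could distort the depletion curve. Late withdrawal eggs could even read negative, making clearance look too quick. If you need more replicates and have nothing frozen, you'll need fresh incurred eggs.

Next time, homogenise on the day of collection and freeze weighed, single-use portions in the dark at -20 °C or below. Include a few spares for a storage stability check, especially beyond a month, and report storage time and temperature with each result.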